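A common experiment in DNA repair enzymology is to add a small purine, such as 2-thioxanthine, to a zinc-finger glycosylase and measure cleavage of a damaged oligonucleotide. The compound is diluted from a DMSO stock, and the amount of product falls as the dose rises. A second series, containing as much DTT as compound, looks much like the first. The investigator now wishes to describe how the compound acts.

These data do not exclude oxidation of the zinc finger. In DMSO, 2-thioxanthine can form a disulfide that attacks zinc-bound cysteines, whereas the pure thione is inactive even at several hundred micromolar. Equimolar thiols may at best halve the rate of damage, which an endpoint easily conceals. Examine the stock by LC-MS and assay fresh, DMSO-free reduced compound beside it. Then measure zinc release rates at inhibitory doses, following the indicator 4-(2-pyridylazo)resorcinol at 500 nm. Compare no reductant, equimolar thiol and fivefold excess TCEP over compound. Progressive release that TCEP prevents supports oxidation, which non-reducing mass spectrometry should confirm.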